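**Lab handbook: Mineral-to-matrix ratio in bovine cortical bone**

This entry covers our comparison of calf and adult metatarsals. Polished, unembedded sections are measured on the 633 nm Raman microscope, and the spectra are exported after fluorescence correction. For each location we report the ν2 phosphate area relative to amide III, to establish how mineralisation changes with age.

1. Remove residual background with a line anchored at 370–378 and 495–505 cm⁻¹. Never anchor at 380–410 cm⁻¹, because an organic shoulder there lifts the line into the phosphate signal.
2. Fit the averaged spectrum across 375–500 cm⁻¹ using five non-negative Gaussians, because plain integration includes that shoulder and especially overrates young bone.
3. Hold one at 388–397 cm⁻¹ to capture the shoulder. Begin the other four near 420, 430, 450 and 460 cm⁻¹, restricting their widths so that they describe phosphate.
4. Refit each location with nearly unchanged centres and widths, since overlapping peaks otherwise wander with noise.
5. **Total only the four phosphate areas**, because the fifth belongs to matrix. Each equals 1.0645 × height × full width at half maximum.
6. Verify featureless shoulder residuals, repeatable totals from different starts, and agreement between organic area and amide III trends. These checks matter because the procedure has had little validation.
7. If fitting is unreliable, integrate 410–460 cm⁻¹ above the step 1 line and flag the value, because narrowing the window leaves some matrix signal.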